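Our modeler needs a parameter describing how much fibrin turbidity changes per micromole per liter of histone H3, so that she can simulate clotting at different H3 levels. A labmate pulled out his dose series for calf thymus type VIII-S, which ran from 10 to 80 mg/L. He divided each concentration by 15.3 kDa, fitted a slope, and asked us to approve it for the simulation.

That slope would credit H3 with other histones' effects and rest on inflated doses, tenfold too high if H3 were 10% of the powder. Type VIII-S appears to be predominantly H4 and H2 variants, though independent confirmation is needed. He should refit against mg/L and label the result as mixed core histones from that lot. He should establish its contents by LC-MS/MS and a calibrated immunoblot, because clot turbidity is too variable to identify them. Even corrected concentrations cannot isolate H3's contribution, so the simulation needs a fresh series using recombinant or individually purified H3.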